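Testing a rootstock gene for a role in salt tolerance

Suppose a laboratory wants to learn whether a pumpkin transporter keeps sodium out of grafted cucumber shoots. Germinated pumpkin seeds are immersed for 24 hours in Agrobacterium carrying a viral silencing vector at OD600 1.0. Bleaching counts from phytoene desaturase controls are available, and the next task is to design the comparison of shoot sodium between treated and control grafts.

Settle the bacterial density first, because unsilenced rootstocks dilute any sodium difference. During long seed immersion, the leaf infiltration standard of 1.0 can silence severalfold fewer plants than a weaker suspension. Start at 0.4 by mixing two parts of the present suspension with three parts buffer, and simply soak for one day. This works in pumpkin but is not a proven optimum, so compare replicate batches from 0.2 to 1.0 alongside matched empty vectors. Adopt the density yielding the most usable silenced seedlings per seed, and verify root knockdown by RT-qPCR at grafting age.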